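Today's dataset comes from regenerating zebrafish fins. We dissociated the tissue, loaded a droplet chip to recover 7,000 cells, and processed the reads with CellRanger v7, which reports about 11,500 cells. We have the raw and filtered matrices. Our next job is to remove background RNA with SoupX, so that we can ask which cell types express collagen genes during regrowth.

Before handing over that filtered matrix, ask where 4,500 extra cells came from. Many may be empty droplets. SoupX gauges contamination from markers appearing in clusters that should lack them, and an empty droplet looks entirely contaminated. Admitting thousands can raise the estimate severalfold, so that correction erases real expression.

Plot a histogram of log UMIs per called barcode. If there is a separate low peak, rerun with `--force-cells=8400`, about 20% above our target. Setting `--expect-cells` would impose no cap. You want the low peak smaller but still visible, which shows that you have reached past the good cells. If it disappears, raise the number.

Next, put a threshold at this library's trough. Cluster provisionally and discard the barcodes below it, unless distinctive markers identify them as real RNA-poor cells. Recluster, give SoupX those counts and clusters with the complete raw matrix, and inspect `autoEstCont` before running `adjustCounts`. Whole cells commonly give 0–10%.

The evidence for this recipe is narrow, so check that nearby caps give similar estimates in our fins.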